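Concentrated urea unfolds a protein, which ought to ease its entry into isolated mitochondria. Yet precipitating and unfolding a strongly targeted protein can reduce import, probably by removing helpers picked up from the extract in which it was made. A treatment chosen for one effect may have another, which then passes for a property of the sample.

**Exercise**

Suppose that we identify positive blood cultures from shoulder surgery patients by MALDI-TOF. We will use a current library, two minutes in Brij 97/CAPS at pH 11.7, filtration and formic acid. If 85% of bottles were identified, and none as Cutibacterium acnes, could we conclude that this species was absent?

**Solution**

The sample is treated harshly before anyone examines it, so something besides the intended target may disappear. The buffer stands in for precipitation and urea, and susceptible bacteria for the helpers. C. acnes could therefore be hiding among the unidentified 15%, and absence does not follow.

This preparation can prevent its identification, reportedly because the cells lyse and are lost on filtration. A thick wall is no guarantee of survival, and formic acid comes too late. Since laboratories disagree, test tolerance for every species you intend to count, using seeded blood bottles, an Escherichia coli control and colonies to confirm library coverage. For the patients' bottles, subculture untreated broth anaerobically and identify the colonies.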